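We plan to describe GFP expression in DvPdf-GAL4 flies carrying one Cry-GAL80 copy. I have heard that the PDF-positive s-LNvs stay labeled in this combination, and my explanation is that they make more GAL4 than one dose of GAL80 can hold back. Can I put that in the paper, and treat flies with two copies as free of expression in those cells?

You can report the labeling, but your explanation is unproven. One copy removes GFP from the fifth s-LNv and the CRY-positive LNd while the PDF-positive s-LNvs keep it.

GFP appears wherever uninhibited GAL4 remains. Abundant GAL4 could produce that state, but so could a Cry-GAL80 insertion that is nearly silent in those cells. Doubling almost no repressor might achieve little, so two copies count only if imaging shows clearance.

Offer GAL4 excess as one possibility. For exclusion, first add Pdf-GAL80, which represses this driver in PDF neurons, and image the combination with PDF staining.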